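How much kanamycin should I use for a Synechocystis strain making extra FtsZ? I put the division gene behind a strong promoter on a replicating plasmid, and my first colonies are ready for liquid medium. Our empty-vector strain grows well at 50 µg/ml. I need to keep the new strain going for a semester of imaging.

Best answer: Start near 3 µg/ml, because you may be able to sustain only a tenth of your usual dose. Stronger selection probably favors extra plasmid copies, pushing a division protein to harmful levels.

Set up twofold dilutions from 50 to about 1.5 µg/ml and subculture each several times, since early growth can suggest a dose roughly fourfold too high. Spin down a sample at every transfer. A blue supernatant means lysis. Keep a dose that repeatedly grows without lysis and retains the plasmid. This advice rests on another cyanobacterium, so trust your own series.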